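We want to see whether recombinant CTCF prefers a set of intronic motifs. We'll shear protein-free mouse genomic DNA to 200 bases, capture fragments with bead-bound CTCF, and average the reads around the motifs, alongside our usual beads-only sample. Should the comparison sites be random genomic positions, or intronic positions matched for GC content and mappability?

Averaging at special sites can mislead when their structure affects the reading by itself, much as trapped bubbles probably make a protein gel test soft without its network being weaker. In ChIP-seq, intronic CTCF sites can yield two to three times as much DNA before any antibody is added, probably because open chromatin is recovered more readily.

That requires chromatin to be present during fragmentation and recovery. Your DNA has already lost its proteins, so no site is more loosely packaged than another, and you need no extra control for it.

Take the matched intronic positions, since base composition and mappability still affect sequencing. Process both sets identically, and compare their profiles with the beads-only sample as planned.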